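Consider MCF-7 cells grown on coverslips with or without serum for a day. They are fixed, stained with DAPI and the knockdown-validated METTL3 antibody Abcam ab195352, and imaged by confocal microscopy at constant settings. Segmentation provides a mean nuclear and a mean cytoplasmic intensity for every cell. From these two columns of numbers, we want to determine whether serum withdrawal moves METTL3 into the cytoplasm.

Fluorescence reports only the protein that an antibody manages to bind, and that proportion can differ between compartments. Write the measured means as

N = a × n + Bn

C = b × c + Bc

Here n and c are true concentrations, a and b are detection efficiencies, and Bn and Bc are backgrounds. It follows that

R = (N − Bn) / (C − Bc) = (a/b) × (n/c).

R therefore represents the true distribution only when a and b are comparable. With ab195352 in immunofluorescence, b is very small. R is inflated, and an increase in c disappears into background noise. Knockdown cannot expose this, because removing the protein removes specific signal whatever b is. Nor can we divide the error out, since no correction factor is known.

Each step follows from a term in these equations.

1. To raise b, restain with Proteintech 15073-1-AP, which detects cytoplasmic as well as nuclear METTL3. This matters most.
2. To distinguish signal from Bn and Bc, choose the dilution that best separates control and METTL3-depleted cells in each compartment.
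3. To test b, deliberately increase c. A 24-hour treatment with 5 mM aspirin plus 3 mM nicotinamide can do this in breast cancer cells.
4. To assess n and c independently, blot whole-cell, nuclear and cytoplasmic lysates from every condition for METTL3 and purity markers. Denaturing blots with ab195352 detect both pools, so they are also the fallback if it is your only antibody.
5. To bypass the epitope, express tagged METTL3 in depleted cells where possible. Both stains should shift together under your fixation.
6. Once the positive control is visible, compute R per cell and report its numerator and denominator too.

Expect agreement with fractionation in direction only. If clean fractions show c rising while C stays flat, suspect b. Epitope masking is an unproven explanation, and the evidence comes from a single laboratory, so validate each lot and cell type.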